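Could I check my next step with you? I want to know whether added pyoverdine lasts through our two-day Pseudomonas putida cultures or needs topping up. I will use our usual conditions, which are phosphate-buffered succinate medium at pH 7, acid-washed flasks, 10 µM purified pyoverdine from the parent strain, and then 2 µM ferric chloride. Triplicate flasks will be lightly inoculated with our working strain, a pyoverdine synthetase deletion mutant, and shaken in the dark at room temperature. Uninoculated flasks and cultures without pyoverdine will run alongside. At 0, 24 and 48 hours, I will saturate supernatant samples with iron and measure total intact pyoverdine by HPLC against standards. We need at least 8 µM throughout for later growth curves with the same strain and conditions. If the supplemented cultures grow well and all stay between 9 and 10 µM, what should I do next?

A steady concentration could hide a loss if the cells were replacing what disappeared, but your synthetase deletion prevents that, and the unsupplemented cultures would reveal anything else they released that ran at the same HPLC position. Evaporation could also mask some loss, though two days at room temperature should concentrate an ordinary flask culture only slightly, and your uninoculated flasks give you a comparison.

Iron binding would complicate a fluorescence reading because it quenches pyoverdine. By saturating the samples and separating them by HPLC, you count the free and iron-bound forms together while distinguishing intact material from breakdown products. Up to about 2 µM may be carrying the added iron in the flask, but that still counts towards a requirement for 8 µM of intact pyoverdine. There is also nothing suspicious about good growth with little disappearance, since pseudomonads can remove the iron in the periplasm and send the pyoverdine back out for reuse.

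Could the level dip below 8 µM between samples? Destroyed pyoverdine cannot reappear in this strain, so the cells would have to take up a sizeable share and then return it before the next measurement. The amount passing through them at any moment should be small, and your later samples already show what remains outside a well-grown population. That good growth matters, because it means the compound has faced active cells and the rise in pH that can accompany succinate use. Your later curves will use the same strain, medium and conditions, so you are applying the result to the very setting in which you measured it.

If all three cultures stay between 9 and 10 µM, you have at least 1 µM in hand at every sampling, and I would be quite confident that one addition lasts for the 48 hours you need. Topping up would only add handling and change the concentration partway through growth. Go straight on to your growth curves with a single starting dose of 10 µM.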